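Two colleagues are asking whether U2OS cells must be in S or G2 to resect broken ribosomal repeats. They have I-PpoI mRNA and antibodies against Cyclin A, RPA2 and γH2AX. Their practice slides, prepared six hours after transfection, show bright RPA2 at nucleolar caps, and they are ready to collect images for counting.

A fixed cell displays RPA regardless of when resection began. S/G2 cells start within two hours and G1 cells from roughly four, possibly because recutting keeps breaks open. Six-hour slides therefore merge prompt and delayed responses, understating the phase difference.

So sample at 0, 1, 2, 4 and 6 hours, and plot the RPA-positive share of damaged cells for each Cyclin A class. Judge dependence at one to two hours, once γH2AX shows comparable cutting. Describe later G1 signal separately, and use your curves to confirm the window, which varies between lines.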